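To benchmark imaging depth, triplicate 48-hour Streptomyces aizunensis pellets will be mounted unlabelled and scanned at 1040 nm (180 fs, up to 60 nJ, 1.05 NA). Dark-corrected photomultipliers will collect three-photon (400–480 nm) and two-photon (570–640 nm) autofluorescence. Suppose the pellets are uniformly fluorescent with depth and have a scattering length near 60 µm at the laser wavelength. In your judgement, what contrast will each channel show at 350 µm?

Your target is about 5.8 scattering lengths deep, so only about 0.3% of the light reaches the focus unscattered. Relative to the surface, focal two-photon excitation falls roughly 100,000-fold and three-photon excitation roughly 40-million-fold. Contrast depends on how that signal compares with fluorescence from the overlying pellet. A rough Gaussian-beam estimate puts the two-photon signal at around a tenth of that background, while the cubic intensity dependence leaves the three-photon signal tens of times above its background. Scattered excitation and aberrations will lower both figures. Dark correction cannot remove this background, and more power raises it along with the signal.

The channels also differ in emission colour, so collection losses will not cancel exactly. Blue light from the focus is scattered and absorbed more than orange-red light, while background from near the surface escapes easily. However, scattered photons still count with wide-field collection onto photomultipliers. Reversing the ranking would take an extra blue loss of roughly a hundredfold, whereas a few-fold is more plausible unless the pellets are heavily pigmented. Different fluorophores also feed the two channels, but with uniform fluorescence their brightness cancels within each signal-to-background ratio.

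Brightness does matter for noise. Even 60 nJ leaves only about 0.18 nJ of unscattered energy at the focus. At your pulse length and aperture, that can drive three-photon excitation, but the autofluorescence will be faint and will probably need long dwell times or averaging.

At 350 µm, I would expect the 570–640 nm channel to show a largely featureless haze, dominated by out-of-focus fluorescence. The 400–480 nm channel should retain clearly better contrast, showing mycelial structure against a darker background, although the image will be dim and limited mainly by photon counts.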